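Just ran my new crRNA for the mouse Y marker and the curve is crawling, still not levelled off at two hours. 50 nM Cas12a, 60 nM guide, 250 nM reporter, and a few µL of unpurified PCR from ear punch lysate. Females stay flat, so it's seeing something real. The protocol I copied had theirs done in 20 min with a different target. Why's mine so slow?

Most likely you have a slower guide. Reporter cleavage rates can differ tenfold or more between guide and target pairs, so the published 20 minutes needn't carry over. Your concentrations are sensible, and if males separate clearly from females by 30 to 60 minutes, you can already call sex without waiting for a plateau.

To find the cause, run 5 µL of the PCR on a gel. Then compare your usual reaction with 0.5 µL of crude product and with purified amplicon at about 10 nM. Include the protocol's guide and target if you have them.

1. If purified amplicon is also slow, suspect the guide or its site. Check for a TTTV PAM immediately 5′ of the protospacer, within the amplicon, and for a perfect match to your strain. A spacer that folds or pairs with the repeat can also be sluggish. The fix is to try two or three other guides in the same amplicon, ideally with 40 to 60% GC.
2. If the band is faint and 10 nM purified product is fast, the PCR yield is low. Ear lysate often inhibits PCR, so dilute it 1:10, and add about five cycles if needed.
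3. If the band is strong and less crude product works faster, carryover from the PCR mix is interfering. Keep it to about 1 µL per 20 µL reaction, or clean it up.
4. If the protocol's guide is slow too, look at the enzyme and conditions. Use a fresh aliquot, confirm about 10 mM magnesium and 37 °C, and preassemble enzyme and guide for 15 minutes before adding DNA.

If you'd rather keep this guide, try a 10 to 15 nt reporter in place of a 5 nt one, at 500 nM, and score the early slope against a known male and female. For routine sexing, include an autosomal or X control in the PCR, because a failed male sample looks just like a female.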